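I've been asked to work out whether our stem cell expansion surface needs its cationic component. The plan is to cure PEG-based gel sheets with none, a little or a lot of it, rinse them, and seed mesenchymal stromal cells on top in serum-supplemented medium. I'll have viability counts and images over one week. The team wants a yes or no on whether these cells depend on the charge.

Above all, I need to split every formulation, including the uncharged one, into sheets that are only rinsed and sheets that are dialyzed and then soaked in ethanol. Otherwise I can only describe a charge effect on the sheets as prepared.

My reason is how glioblastoma cells in serum behave on thiol–acrylate gels. With rinsing alone, they seem to need high charge. With the fuller treatment, neutral gels hold about ten times more live cells at a week and equal the highly charged ones, whose live counts don't improve. That is known for one line on one gel family. Stromal cells on our sheets are an open case, so I have to run both arms.

I'll cast from sterile ingredients. Once cured, the treated sheets will dialyze in water for several days and then sit in 70% ethanol for 1 hour. There are no cells inside the gels, so this is feasible. I won't drop either step or trim the times, since neither step is proven alone and the minimum times aren't known. All sheets then get three washes in PBS and 1 hour in medium at 37°C. I'll seed both arms and plastic controls in the same run, count live and dead cells on days 3 and 7, and compare the distance between charged and neutral sheets in each arm.

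I'll check shape too. Glioblastoma cells on weakly charged gels spread initially but are mostly round at a week, so early images could flatter those sheets. I'll also watch for counts staying below plastic and for extra dead cells on treated, highly charged sheets, both of which occur in that system.

An improvement wouldn't tell me the cause. Treatment might remove loose polymer or solvent, or it might modify the gel.

If charged sheets stay ahead, I'll report that their advantage survives this treatment, without claiming they are free of residues. If neutral sheets catch up, I'll tell the team that treated sheets don't need charge for colonization, and treat every sheet in later comparisons.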